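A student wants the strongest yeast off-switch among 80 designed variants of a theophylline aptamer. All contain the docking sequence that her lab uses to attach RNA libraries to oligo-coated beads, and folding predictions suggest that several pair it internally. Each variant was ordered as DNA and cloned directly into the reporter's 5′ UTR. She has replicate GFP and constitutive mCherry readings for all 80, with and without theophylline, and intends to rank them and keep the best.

**1. When can an internally paired docking sequence cause a strong switch to be missed?**

This happens during Capture-SELEX, where RNA must hybridise to an oligonucleotide to survive washing. Molecules that hide the sequence are lost regardless of their regulatory strength. Someone seeking maximum regulation would then have reason to add column selection and search its late pools for rare outliers.

**2. Could that loss have affected this student's candidates?**

No. Her variants went straight from synthesis into the reporter, and every one was measured. None had to bind an oligonucleotide to be included, so the internally paired variants are already in her data. A column selection would have no missing candidates to recover.

**3. How should she choose her switch?**

She should rank them as intended. For each variant, she divides GFP by mCherry, then divides the value without theophylline by the value with it. She takes the highest scorers that agree across replicates and express adequately without ligand, retransforms them, and checks dose response and specificity. The best confirmed variant is her choice.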